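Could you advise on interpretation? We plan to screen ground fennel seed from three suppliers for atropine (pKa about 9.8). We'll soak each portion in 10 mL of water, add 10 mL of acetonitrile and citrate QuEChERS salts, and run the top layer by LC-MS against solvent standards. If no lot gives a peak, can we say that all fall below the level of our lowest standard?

You would be judging a whole sample after throwing part of it away. Whenever the target can follow the waste, the remainder understates it. Soil scientists meet this when they rinse salt from a mineral fraction and wash out some of the carbon they meant to measure.

Your equivalent of the rinse is the bottom layer. Citrate holds it near pH 5, where atropine is almost entirely protonated and may stay in the water. An absent peak could then mean poor extraction, and your stated limit would be too optimistic.

Hydration markedly lowers tropane alkaloid signals from spiked tea, probably by this route, so suspect it in fennel too. Begin with 2.5 g of dry powder and 20 mL of acetonitrile alone, shaken for 30 minutes. Run a hydrated version with the same acetonitrile volume. For each, divide the raw area of a blank spiked before extraction by that of one spiked afterward, and compare the latter with a solvent standard to reveal ion suppression. Keep the soak only if both checks justify it, and base your limit on the lowest pre-extraction spike reliably detected in fennel.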